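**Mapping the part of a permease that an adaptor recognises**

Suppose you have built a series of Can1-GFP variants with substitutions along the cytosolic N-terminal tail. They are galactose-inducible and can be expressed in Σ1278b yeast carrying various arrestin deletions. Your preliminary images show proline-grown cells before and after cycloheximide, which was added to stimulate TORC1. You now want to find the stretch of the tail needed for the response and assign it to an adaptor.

Move the assay to ammonium before scoring any variant. On proline, cycloheximide internalises Can1 without Art1 or Bul1/2, so a variant that has lost its adaptor site may still leave the surface. This bypass is unexplained and rests on limited data, but you can check for it with the triple mutant. Ammonium leaves room for stimulation, because cycloheximide raises TORC1 activity further.

1. Grow cells in minimal medium buffered to pH 6.1, with 10 mM ammonium sulfate as the only nitrogen source.
2. Leave out arginine, lysine and histidine, and complement auxotrophies genetically. Arginine transport exposes the Art1 site, and the weaker substrates may too, so you could map the wrong region.
3. Induce unaltered Can1-GFP with galactose in wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells. Add 3% glucose an hour before treatment so that the protein reaches the surface.
4. Give half of each culture 50 µg/mL cycloheximide for three hours.
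5. Fit two concentric ellipses to each cell, including and excluding the plasma membrane. Divide mean membrane intensity by mean internal intensity. A fall relative to untreated cells indicates endocytosis, which should require Bul1/2 and depend little on Art1.
6. Immunoblot at 30 minutes for faint, slower-migrating ubiquitin conjugates, which should disappear without Bul1/2. Confirm a rapamycin-sensitive Npr1 mobility shift, and use 5 mM arginine as the Art1 control.
7. Test the variants under the same conditions. One that reaches the surface and resists cycloheximide, yet still responds to arginine, marks a candidate region for Bul1/2 recognition. It does not prove direct binding.

If proline is unavoidable, stimulate with ammonium in a ypt6Δ background, which stops internalised Can1 from returning to the surface. Do not use cycloheximide there, since deleting YPT6 does not remove the bypass.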